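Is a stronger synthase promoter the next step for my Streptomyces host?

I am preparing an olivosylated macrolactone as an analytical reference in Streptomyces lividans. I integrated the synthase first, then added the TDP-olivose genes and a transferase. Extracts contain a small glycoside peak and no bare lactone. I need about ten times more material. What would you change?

Pushing the synthase is customary, but it assumes that adding sugar genes left lactone output intact. Output can crash while conversion stays complete. Regrow your synthase-only strain alongside the producer, and divide the producer's molar glycoside plus lactone by that control's lactone. If the result is far below one, first delete host pathways competing for TDP-4-keto-6-deoxy-D-glucose, sparing the enzymes that make it. In E. coli this can yield over tenfold more. Your host may lack such drains, so inspect its genome and test each deletion's titre against its parent.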